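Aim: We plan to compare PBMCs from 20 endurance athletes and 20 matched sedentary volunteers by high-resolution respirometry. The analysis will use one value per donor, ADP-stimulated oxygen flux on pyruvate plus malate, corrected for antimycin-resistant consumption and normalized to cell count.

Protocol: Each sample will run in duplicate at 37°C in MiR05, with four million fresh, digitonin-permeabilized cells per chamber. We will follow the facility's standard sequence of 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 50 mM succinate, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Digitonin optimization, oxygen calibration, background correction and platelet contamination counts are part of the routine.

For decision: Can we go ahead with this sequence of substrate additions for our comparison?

Our one value per donor comes from the plateau after ADP, when only pyruvate and malate have been supplied as fuel. Cytochrome c, CCCP and the other substrates arrive afterwards, so they cannot alter that reading. Succinate at 50 mM is a substantial osmotic addition, and octanoylcarnitine added on top of it would say little about fatty acid oxidation, but we are not comparing those states. The later steps can reach our result only through the antimycin correction.

One way that could happen is by running the chamber out of oxygen. Assuming the usual 2 mL volume, we begin with a little under 400 nmol. Four million PBMCs consuming perhaps 5 to 15 pmol per second per million would use about 70 to 220 nmol in an hour. We should therefore reach antimycin with oxygen well above limiting levels, and our background correction already covers the way instrumental flux changes as oxygen falls. Fuel is even less of a concern, since the chamber holds 10 µmol of pyruvate and we would oxidize around one percent of it at most.

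The later additions might also shift residual consumption slightly, which deserves a thought because PBMC fluxes are small. However, electrons from glutamate, succinate and octanoylcarnitine all have to pass through complex III to support respiration, and antimycin blocks that route. The sequence contains no ascorbate or TMPD to autoxidize. We expect any remaining shift to be small, and both groups receive identical additions.

As for the ADP plateau itself, 2.5 mM should be at or near saturation in permeabilized blood cells, which lack the long diffusion paths of muscle fibres. Incomplete permeabilization is addressed by our digitonin optimization, and outer membrane damage would show up in the cytochrome c step immediately afterwards. Platelets could contribute respiration without contributing to the PBMC count, and their carryover might differ between athletes and sedentary volunteers, but we already count them.

We can be confident that this sequence measures what our comparison needs, so we should go ahead with it as written.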